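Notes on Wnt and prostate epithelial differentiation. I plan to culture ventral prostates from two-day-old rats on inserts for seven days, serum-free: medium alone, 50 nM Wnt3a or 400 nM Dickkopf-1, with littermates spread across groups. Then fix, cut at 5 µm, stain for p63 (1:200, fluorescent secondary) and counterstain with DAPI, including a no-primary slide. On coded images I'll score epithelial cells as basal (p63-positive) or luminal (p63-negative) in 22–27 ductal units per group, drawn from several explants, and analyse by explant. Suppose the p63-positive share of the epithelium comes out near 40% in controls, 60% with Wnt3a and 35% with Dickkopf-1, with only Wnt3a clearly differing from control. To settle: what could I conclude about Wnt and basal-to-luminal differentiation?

The score depends on what a p63-negative nucleus represents. A weakly stained basal cell, or a stromal cell included by mistake, would be counted as luminal. However, p63 is a strong nuclear marker scored against nuclear DAPI, the ducts have recognisable boundaries, and neighbouring positive cells show that staining worked. Other epithelial types, such as neuroendocrine cells, are rare. To turn a true 60% into 40%, a third of the basal cells would have to be missed in controls but not in Wnt3a explants. That is unlikely with common processing, so misclassification should not explain the difference. Keratin 8 and secretory markers would be needed mainly for claims about luminal maturity.

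A separate question is how the proportion changed. At two days, the ducts are largely immature cords rich in p63-positive progenitors, which generate luminal cells during culture. A larger positive share fits cells remaining in that state, but could also reflect their faster division or selective luminal loss. Moving from 40% to 60% raises the basal-to-luminal ratio 2.25-fold, equivalent to little more than one extra basal doubling in a week. Proliferation could therefore contribute substantially, which limits the mechanistic claim while leaving the change in composition intact.

The supported conclusion is that added Wnt3a shifts the developing epithelium towards p63-positive basal cells, consistent with Wnt maintaining or expanding progenitors at the expense of luminal differentiation. Showing a direct block of conversion would take an EdU pulse-chase or lineage tracing, together with a cell-death marker. The Dickkopf-1 value lies in the expected direction but is not distinguishable from control, so it establishes neither that inhibition promotes differentiation nor that endogenous Wnt is dispensable.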